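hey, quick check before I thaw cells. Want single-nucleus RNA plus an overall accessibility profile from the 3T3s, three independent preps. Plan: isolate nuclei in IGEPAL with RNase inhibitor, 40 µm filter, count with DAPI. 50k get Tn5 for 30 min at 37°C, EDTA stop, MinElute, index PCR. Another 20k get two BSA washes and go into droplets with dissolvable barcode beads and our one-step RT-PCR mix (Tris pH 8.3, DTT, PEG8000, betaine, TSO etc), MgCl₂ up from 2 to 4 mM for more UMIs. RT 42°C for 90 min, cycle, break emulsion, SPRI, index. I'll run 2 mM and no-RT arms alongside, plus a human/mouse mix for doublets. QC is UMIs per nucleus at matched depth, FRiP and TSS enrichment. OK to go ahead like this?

On the accessibility side, the additives look harmless. DAPI binds DNA, but that is irrelevant if it only touches a counting aliquot. EDTA would steal magnesium from the index PCR, but MinElute removes it first. Your RNA nuclei are a separate portion, so they see neither Tn5 nor the stop solution.

In the droplets, DTT will dissolve disulfide-linked beads as intended and support the RNase inhibitor. Extra magnesium with PEG could encourage clumping, which the species mix should reveal. It could also promote priming on genomic DNA released during cycling, but a no-RT arm at 4 mM covers that. Magnesium-driven RNA cleavage should be modest at 42°C.

The barcode primers have a second activity, though. In a one-step reaction, there is no cleanup between RT and PCR, so unused primers remain in the droplet throughout cycling. Assuming they carry the UMIs, they can anneal to amplified cDNA and give copies of one transcript fresh UMIs under the same nucleus barcode. Raising magnesium stabilises those duplexes, so 4 mM could increase this relabelling without capturing any more RNA. How much depends on your primer design and annealing temperature, since a hot anneal would disfavour oligo-dT priming.

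Your controls would not expose this. The no-RT arm has no cDNA to recopy, and the species mix looks clean because the barcode stays correct. Matching depth does not help because the new UMIs look like independent molecules. The 2 mM comparison could therefore show exactly the gain you hope for, for the wrong reason. Recopying cannot create a gene that was never captured, however, which gives you a safer measure from the same data.

Go ahead and thaw, with one change to the analysis: choose between 2 and 4 mM on genes detected per nucleus at matched depth, treating a UMI gain without more genes as suspect. I am fairly sure the inflation is possible, but unsure how large it will be with your primers.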